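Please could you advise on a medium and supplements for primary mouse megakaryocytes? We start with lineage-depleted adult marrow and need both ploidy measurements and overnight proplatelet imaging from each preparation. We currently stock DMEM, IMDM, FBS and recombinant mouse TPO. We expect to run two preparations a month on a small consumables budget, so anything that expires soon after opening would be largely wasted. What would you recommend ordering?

I'd grow the cells in your DMEM with 10% FBS, penicillin/streptomycin and 50 ng/ml TPO, and leave out the FBS for imaging, so you need very little else. IMDM also works if that bottle is already open.

Order a small vial of mouse SCF, fraction V BSA, propidium iodide, RNase A and a FITC or APC anti-CD41 antibody. Add GlutaMAX if your medium contains ordinary glutamine, which decays during storage. For imaging, buy glass-bottom dishes and fibrinogen, coating at 100 µg/ml. Recombinant hirudin, at about 100 U/ml, is used in established adult marrow proplatelet protocols, but it is expensive and optional once serum is removed, so make it your first addition to the growth medium if extension is poor.

Give 25 ng/ml SCF with TPO for two days, then TPO alone. Around day 4, take the ploidy sample before enriching the remainder on a 1.5%/3% BSA gradient, since size selection biases ploidy. Wash gently, plate straight into warm serum-free medium and image overnight at 37°C with humidity and 5% CO2. Withdrawing serum appears to hold mature cells in G1, when proplatelets form. The benefit varies between labs, so compare extension and viability with and without serum in your first three preparations. Keep a serum well if scoring morphology, as starvation gives more, smaller tips.

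To avoid waste, freeze single-use cytokine aliquots with 0.1% BSA, aliquot the serum and fibrinogen, and prepare only 50 ml of medium at a time, adding cytokines on use. Reserve one good FBS lot. A specialist serum-free growth medium such as StemSpan is only worth buying if serum variability becomes a problem.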